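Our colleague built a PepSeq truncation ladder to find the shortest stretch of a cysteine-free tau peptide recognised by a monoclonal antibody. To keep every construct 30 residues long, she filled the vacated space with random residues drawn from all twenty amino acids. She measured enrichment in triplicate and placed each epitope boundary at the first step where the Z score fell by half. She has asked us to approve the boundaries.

Remake the ladder with padding drawn only from alanine, glycine, serine and threonine. Random filler gives some constructs a lone cysteine, which tends to reduce PepSeq enrichment even at a distance, rather than adding avidity through dimers. Such a dip can masquerade as a boundary. Other padding changes can also push Z markedly up or down, with no reliable residue trend, so use several paddings per step and look for binding to disappear across them. Because the cysteine evidence is limited, include a few matched constructs with and without it.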